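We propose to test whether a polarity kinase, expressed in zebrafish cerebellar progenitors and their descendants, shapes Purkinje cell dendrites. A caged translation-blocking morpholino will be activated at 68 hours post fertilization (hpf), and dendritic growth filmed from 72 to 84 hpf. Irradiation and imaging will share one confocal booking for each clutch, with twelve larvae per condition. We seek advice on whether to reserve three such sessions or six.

The number of sessions depends on an assumption in the timetable, namely that blocking a molecule's production promptly removes its activity. Where cells already own a working supply, they may behave normally for many hours. Replication cannot correct for this, because every replicate has the same delay.

These Purkinje cells may carry kinase from their progenitors, as well as what they have made themselves, and filming starts only four hours after the light. I suspect that six sessions would just give you a more precise underestimate, and a persuasive but mistaken claim that dendrites don't need the kinase.

Budget for a lead of nearly a day. Polarity knockdown in zebrafish photoreceptors calls for uncaging at about 30 hpf when differentiation begins at 52 hpf, and a ten-hour lead has little effect. Persistence of old protein is the probable explanation, but the evidence is thin, and your neurons need their own pilot.

Begin with irradiation at 50 hpf, flanked by groups at 44, 56 and 62 hpf, and keep injected, unirradiated siblings throughout. Stain for the kinase at 72 hpf, and count Purkinje cells to check that they still differentiate. Take the latest time that removes the kinase while preserving cerebellar organisation, and use the variation at that setting to choose the number of clutches. Then reserve two slots per clutch, provisionally placing irradiation on the day before imaging.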